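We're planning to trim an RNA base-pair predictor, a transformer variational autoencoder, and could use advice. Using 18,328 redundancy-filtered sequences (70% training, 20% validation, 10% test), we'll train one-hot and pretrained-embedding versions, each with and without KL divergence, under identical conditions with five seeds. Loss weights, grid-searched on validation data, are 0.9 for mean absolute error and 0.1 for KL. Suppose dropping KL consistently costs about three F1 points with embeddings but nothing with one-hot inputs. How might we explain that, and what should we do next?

KL regularisation limits how much information the latent code carries. Rich pretrained embeddings plausibly offer more detail to overfit, whereas sparse one-hot inputs leave less to suppress. Another weighting could change the gap, but you selected yours on validation data, and you are deciding whether to remove KL from that configuration. A consistent loss across five seeds answers that question.

To check the explanation, compare training and validation F1 in your existing runs. Dropping KL should widen that gap mainly with embeddings. Keep KL at 0.1 in the embedding model, where removing it saves almost no computation, and drop it from the one-hot version if you retain that model.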